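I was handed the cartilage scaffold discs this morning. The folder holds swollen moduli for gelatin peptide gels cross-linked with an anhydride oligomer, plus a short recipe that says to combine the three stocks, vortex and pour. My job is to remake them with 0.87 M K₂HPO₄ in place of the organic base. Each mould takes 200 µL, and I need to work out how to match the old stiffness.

I can't just combine everything. Phosphate this concentrated precipitates the peptide, and the oligomer would start linking that lumpy mixture into a weak gel. The precipitate does redissolve, so I need it gone before anything reacts.

I'll mix 80 µL of 37.5% peptide with 20 µL of phosphate thoroughly for at least 30 s, and longer if it isn't perfectly clear. Then I'll add 100 µL of 7% oligomer in DMF, vortex for 5 s and pour. Little is known about other gelatins, so I'll first check that ours clears.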